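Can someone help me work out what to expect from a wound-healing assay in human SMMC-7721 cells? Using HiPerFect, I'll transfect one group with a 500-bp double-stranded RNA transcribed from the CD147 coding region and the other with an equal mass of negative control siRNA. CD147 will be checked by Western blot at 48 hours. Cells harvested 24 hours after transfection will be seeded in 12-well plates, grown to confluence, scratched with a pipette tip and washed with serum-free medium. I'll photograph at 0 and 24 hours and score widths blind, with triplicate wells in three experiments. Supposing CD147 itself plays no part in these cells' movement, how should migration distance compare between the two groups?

Let's start with what goes into the cells. One group gets a duplex of about 21 bp, and the other gets one of 500 bp. Mammalian cells treat these very differently. PKR is activated by duplexes longer than roughly 30 bp, and 500 bp is also ample for OAS and RNase L, and for sensors that induce interferon. The short control largely escapes these responses, so equal mass does not match the treatments.

Is the dose sufficient? Our long duplex weighs about 330 kDa, so an illustrative 100 ng is roughly 2 × 10¹¹ molecules. Across 100,000 cells, that is two million each. Even if only 0.1% reaches the cytoplasm, we have thousands per cell, ample to trigger sensing. Translation slows within hours, and interferon responses and apoptosis develop over the next day or two. We scratch at roughly 48 hours or later, so these effects have time to take hold. A tumour line may have weak interferon signalling, but PKR and RNase L would also have to be largely ineffective for it to escape.

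We might also worry that Dicer products will silence unintended genes. That is possible, but each sequence is a small fraction of the pool, so its effect should be minor beside a general shutdown of translation. The blot won't settle this, because CD147 could fall through either route.

We should therefore expect a shorter migration distance in the long-RNA group even though CD147 plays no part in movement, probably with fewer cells and delayed confluence. The size of the deficit needs measuring. To test CD147, we should use two independent 21-nucleotide siRNAs against a matched control. If we keep the long RNA, we need an unrelated 500-bp duplex as its control, with viability and phospho-eIF2α checks. We would expect that duplex to slow closure similarly.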